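The joint activity of a rat's grid cells, which track position, traces a doughnut shape. Keep only the most active moments, and recordings show it more clearly than simple simulations do. Pick moments randomly, and the simulations win. High activity probably marks reliable rhythms in recordings but noise in those simulations.

The general point is that one setting, applied evenly, can choose the winner when candidates perform best under different conditions.

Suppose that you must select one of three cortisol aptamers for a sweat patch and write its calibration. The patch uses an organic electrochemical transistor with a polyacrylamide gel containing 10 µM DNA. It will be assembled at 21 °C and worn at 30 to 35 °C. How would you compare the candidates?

Match the parts first.

| Grid cells | Patch |
|---|---|
| Recording and simulation | Candidate aptamers |
| Rule for choosing moments | Gel temperature |
| Clarity of the doughnut | Change in on–off amplitude |

The match warns that a ranking made at the assembly bench may fail on skin. It can't predict an additional fact about these sensors, which is that the signal can invert. A cortisol aptamer can lower the amplitude at 21 °C, bind silently at 25 to 30 °C, and raise it at 35 °C. Temperature probably changes how it refolds, and hence the capacitance through which neutral cortisol registers. A bench calibration could read rising cortisol as falling.

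**What to do**
- Prepare three gels per aptamer, plus nonspecific DNA controls.
- Titrate at a controlled 21, 25, 30 and 35 °C, allowing 15 minutes per concentration.
- Subtract each temperature's own stable blank, keeping the sign.
- Add temperatures around any null or reversal.
- Choose an aptamer with a strong response of constant sign from 30 to 35 °C, and calibrate within that range.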